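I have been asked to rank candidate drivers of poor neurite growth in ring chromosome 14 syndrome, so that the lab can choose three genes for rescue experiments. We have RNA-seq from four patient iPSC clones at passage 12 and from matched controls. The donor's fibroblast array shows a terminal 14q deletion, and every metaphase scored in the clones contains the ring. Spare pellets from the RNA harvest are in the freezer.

My ranking depends on which genes were single-copy in the sequenced cells, and I don't know that yet. Sister chromatid exchange can make rings dicentric or interlocked, so they break and rearrange in iPSCs even when the fibroblasts were stable. A ring missing much more DNA still looks like a ring on banding. With the donor's breakpoints, I could mistake newly deleted genes for downstream targets.

So the spare pellets go on a SNP copy-number array first, one per clone, for comparison with the donor. I will convert each segment's log2 ratio L to mean copy number, C = 2 × 2^L, calibrating noise and compression against regions of known dosage. For a simple loss, about 2 − C of the cells are affected.

Genes get a one-copy or two-copy label only if they fit within noise. Intermediate values stay continuous, and gains get their own flag. I will also look for trisomies elsewhere, and for two copies of 14 without heterozygosity, which would mean a duplicated normal homologue has replaced the ring. Then I can rank candidates using each clone's measured dosage.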